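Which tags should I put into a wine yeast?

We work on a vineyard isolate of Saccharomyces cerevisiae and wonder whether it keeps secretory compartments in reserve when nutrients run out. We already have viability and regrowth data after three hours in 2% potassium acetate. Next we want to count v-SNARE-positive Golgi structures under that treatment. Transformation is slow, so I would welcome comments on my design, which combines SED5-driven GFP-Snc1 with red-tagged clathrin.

Make GFP-Snc2 your main reporter, tagged N-terminally at its own locus under that promoter. Weakly expressed Snc1 fades into a haze in acetate, so you could count almost nothing while Snc2 still lights up enlarged trans-Golgi compartments. Swap clathrin for Drs2-3xmCherry too. Clathrin leaves the Golgi during starvation, whereas Drs2 is embedded in the membrane. This behavior has not been established across strain backgrounds, so build the matching Snc1 strain as well, compare the paralogs before and after starvation, and verify overlap with Drs2 in your isolate.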